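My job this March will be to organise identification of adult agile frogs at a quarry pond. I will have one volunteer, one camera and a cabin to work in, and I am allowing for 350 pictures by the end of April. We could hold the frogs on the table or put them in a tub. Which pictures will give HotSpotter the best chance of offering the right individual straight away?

HotSpotter matches patterns in the picture, whether or not they are pigment. On a dry frog these include shadows from uneven skin, even in shade. It does not match such shadows on a submerged frog, which I take to be the likeliest reason water helps. Posture matters too, because leg markings stay comparable when the legs are held alike.

That means I want both the tub and the volunteer's hands. Loose in water, about one recapture in five would miss first place. Held on the table, perhaps nearer one in twenty would, given a plain surface. Held underwater, hardly any will.

I need an unpatterned tub with a shallow layer of clean water. The volunteer will take each frog by the ankles, back up, and immerse it for a moment while easing the legs backwards. I can stand away from the cabin's direct light and shoot straight down without flash.

Dry pictures would serve if I wanted to look through ten or twenty suggestions each time. I want the first to be right, so we will hold every frog underwater.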